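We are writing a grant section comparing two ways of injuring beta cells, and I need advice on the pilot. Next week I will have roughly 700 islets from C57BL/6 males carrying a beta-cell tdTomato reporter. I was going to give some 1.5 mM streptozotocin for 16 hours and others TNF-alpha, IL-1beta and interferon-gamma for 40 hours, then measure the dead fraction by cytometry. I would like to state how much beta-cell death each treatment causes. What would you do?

The dead fraction from an islet is fed by every cell type in it. As cells die, some fall into the medium, and beta cells lose their tdTomato, leaving a pool whose origins you cannot read. Calling it beta-cell death assumes the other cells survived, which is unlikely in either of your arms.

Despite entering through GLUT2, streptozotocin is selective only over a short range: about 1 mM spares non-beta cells, while 1.5 mM leaves hardly anything alive. With your cytokines, expect to lose about half the cells, drawn from both populations. You therefore need to measure who remains.

After a 24–48 hour rest, make groups of 70–100 islets. Run vehicle and 0.5, 1.0 and 1.5 mM streptozotocin, dissolved immediately before use, for 16 hours. Give the cytokine arm its own 40-hour vehicle. As a protection control, start one extra group on 10 micromolar olaparib three hours before 1.5 mM streptozotocin and keep it present. It should largely escape death.

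At harvest, take pictures to see whether the islets are falling apart. Disperse them with trypsin and return each supernatant to its sample. Stain with a viability dye bright enough to clear beta-cell autofluorescence, and spike in counting beads. After removing debris, tally live reporter-positive cells, live reporter-negative cells and dead cells.

Use the sum of all three as your denominator. For each cell type, relative survival is its live percentage under treatment divided by its live percentage in the matched vehicle. Trust this only if the beads indicate similar recovery.

Report both survival values for every arm. Call an injury selective only when beta survival falls and non-beta survival holds near one, and reduce the dose if they fall together. Support for these exact concentrations is limited, so repeat the titration with your own islets and do not extend it to human islets or animal dosing.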